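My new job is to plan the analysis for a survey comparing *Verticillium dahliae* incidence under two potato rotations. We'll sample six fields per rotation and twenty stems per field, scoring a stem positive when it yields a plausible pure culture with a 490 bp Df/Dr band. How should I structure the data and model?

Field is the unit of replication, but first I should think about what a positive means. One marker defines the outcome across twelve different communities. Specificity is only as broad as the list of things checked, and anything unlisted that reacts will be added to my target. I remember that SMI-32, an antibody for pyramidal neurons, also stains probable interneurons in monkey cortex.

My equivalent would be another stem fungus. It would raise apparent incidence, and if one rotation favoured it, I could report a difference unrelated to *V. dahliae*.

Df/Dr can indeed give the same band from *Gibellulopsis nigrescens*, a lookalike on potato, and from *V. isaacii* and *V. longisporum* A1/D1. So my sheet needs separate presumptive and confirmed columns. Confirmation will mean an ITS1/ITS4 sequence grouping with authenticated *V. dahliae*, plus a negative A1f/A1r test whose positive control works. Only confirmed stems will count as positive in the binomial model, with field as a random effect.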